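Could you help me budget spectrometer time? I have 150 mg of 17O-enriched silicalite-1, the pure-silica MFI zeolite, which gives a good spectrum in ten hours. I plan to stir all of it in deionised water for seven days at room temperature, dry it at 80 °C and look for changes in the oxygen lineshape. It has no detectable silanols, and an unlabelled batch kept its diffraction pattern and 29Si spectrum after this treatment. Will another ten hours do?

Your entire labelled stock would spend a week in ordinary water, which will replace some of its framework oxygen. Hydrophobicity and undetectable silanols do not prevent this, because traces of water enter and bonds break and re-form. Diffraction and 29Si NMR can look the same afterwards, so your check says nothing about label retention.

For MFI, plan on an exchanged fraction f of roughly 0.35, treating the loss as an estimate inferred from label uptake. Signal per milligram falls to 1 − f, about 65%. Scans rise by 1/(1 − f)², about 2.4 times, so book 24 hours.

Keep most of the stock dry and do any general stability work on unlabelled powder. Put one small labelled portion through exactly the planned stirring, duration and drying. Compare its mass-normalised, short-flip-angle 17O MAS intensity with a standard of known enrichment, allowing several percentage points of uncertainty. Then calculate f = (x − x0)/(xw − x0) from the final, initial and water 17O fractions, and revise the booking. Use triple-quantum MAS to confirm that the remaining label is in the framework.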